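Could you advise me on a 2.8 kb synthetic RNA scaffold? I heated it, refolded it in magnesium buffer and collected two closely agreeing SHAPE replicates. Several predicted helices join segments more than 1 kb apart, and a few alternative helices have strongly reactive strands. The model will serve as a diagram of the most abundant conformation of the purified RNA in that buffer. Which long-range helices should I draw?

Most people would start with the SHAPE-directed fold and favor its unreactive helices, and here that is right. The approach can mislead when you are hunting functional pairings that form briefly or need proteins, because the refolded sample may lack them. That search calls for additional candidates from a fold without SHAPE. Your diagram, however, is of the dominant conformation in the probing buffer, which is what you measured. Fold the whole scaffold with SHAPE restraints and no distance limit, draw the high-probability helices, and leave out the strongly reactive alternatives.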